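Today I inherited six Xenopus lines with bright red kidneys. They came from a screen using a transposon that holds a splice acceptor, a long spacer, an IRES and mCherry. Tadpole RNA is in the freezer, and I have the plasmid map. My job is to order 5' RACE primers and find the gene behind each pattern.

All three antisense primers go inside mCherry. Counting from its start codon, I will try 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR.

Spacer primers would avoid the folded IRES, but a cryptic acceptor just before mCherry could splice their sites away and still leave the kidneys red. Only the coding sequence is guaranteed to survive. I will sequence even surprisingly short bands, then locate each junction by reading upstream from mCherry until the plasmid match ends.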